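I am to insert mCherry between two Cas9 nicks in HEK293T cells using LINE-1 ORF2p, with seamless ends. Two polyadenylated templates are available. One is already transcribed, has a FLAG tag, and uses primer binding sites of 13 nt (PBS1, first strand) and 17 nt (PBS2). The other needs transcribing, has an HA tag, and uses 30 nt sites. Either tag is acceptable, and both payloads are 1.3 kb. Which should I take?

Payload size would normally be my concern, but it is the same in both.

What differs is how much pairing specifies the starting point. When an enzyme is drawn to some other part of its template and is lax about mismatches, a brief match may lose the competition.

Here the rival is probably the poly(A) tail, which ORF2p binds preferentially. A flap extended from there would bring along everything between the tail and PBS1. The ready-made RNA would save me a day, then give me red cells of which many have a scar.

Length therefore affects accuracy, chiefly at the first-strand end. A 13 nt PBS1 can leave about half of those reads clean while the other end exceeds 95%. Sites near 30 nt give more like 80% with little change in yield, although 50 nt costs efficiency. I couldn't have derived that optimum, and the evidence for it is narrow. I'll transcribe the second template and sequence the two junctions separately, cutting the gel generously to retain alleles tens of bases too long or up to 80 bp too short.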